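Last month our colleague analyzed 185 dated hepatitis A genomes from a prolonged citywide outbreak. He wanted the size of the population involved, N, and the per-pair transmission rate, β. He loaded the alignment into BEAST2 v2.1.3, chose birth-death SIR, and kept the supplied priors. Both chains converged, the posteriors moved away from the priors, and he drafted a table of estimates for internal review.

The table's removal and sampling rates can stay, but N and β need more work. His diagnostics can look healthy while this configuration exaggerates N some fivefold and cuts β to around a tenth. The cause is unknown, and fixing the topology is no remedy.

He should add approximate Bayesian computation with a tree-shape kernel, which tends to improve on BEAST2 for those two parameters only. This means comparing his dated, rooted, bifurcating tree with ten simulated trees per proposal, each pruned to 185 tips, all ladderized and scaled to unit mean branch length.

The kernel K accumulates Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) over cross-tree internal node pairs, with d² the sum of squared child branch length differences. Δ vanishes at tips and unmatched configurations. A proposal's score k averages K(A,B)/√[K(A,A)K(B,B)]. Assuming uniform priors and symmetric proposals, its acceptance probability is min(1, exp[2(k_new − k_old)/τ]), with τ = 0.01 + 0.01·exp(−0.0025t) at iteration t of 10,000.

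Because findings elsewhere are limited and conflicting, he should verify both pipelines on simulated outbreaks resembling this one.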